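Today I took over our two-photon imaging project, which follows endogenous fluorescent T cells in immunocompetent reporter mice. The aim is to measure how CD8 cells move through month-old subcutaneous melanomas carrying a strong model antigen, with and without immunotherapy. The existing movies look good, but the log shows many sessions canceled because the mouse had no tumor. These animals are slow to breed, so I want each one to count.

We image late, so I can spare the early CD8 response, which could reject even a larger inoculum. One intraperitoneal 200 µg dose of depleting anti-CD8 at implantation can secure tumors in all animals. Within about three weeks, CD8 cells should rebound, crowd the tumor and carry exhaustion markers. With evidence thin, I will pilot against isotype.

Therapy sessions need undepleted treated controls and CD103 staining, because briefly suppressing implantation immunity can block cures by radiation plus anti-CTLA4. Starting that pair three weeks after depletion is an untested risk.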